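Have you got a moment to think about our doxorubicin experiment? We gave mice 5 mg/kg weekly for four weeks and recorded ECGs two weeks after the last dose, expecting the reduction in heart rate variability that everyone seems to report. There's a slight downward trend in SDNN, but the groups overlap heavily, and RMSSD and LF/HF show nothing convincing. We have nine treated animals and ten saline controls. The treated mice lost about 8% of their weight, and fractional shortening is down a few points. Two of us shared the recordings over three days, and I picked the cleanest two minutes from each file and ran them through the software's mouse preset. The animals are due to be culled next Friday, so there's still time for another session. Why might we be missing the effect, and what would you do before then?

Most likely, recording and analysis noise is hiding a modest effect. I'd consider these causes in order:

1. Handling stress may be flattening variability in both groups, especially if these are restrained C57BL/6 mice, which can have little to lose. Plot heart rate and RMSSD by group, operator and day. Controls near 700 beats per minute with RMSSD around 1 to 2 ms suggest a floor, which habituation may help.
2. Picking the cleanest two minutes may favour tense, motionless mice, and the preset may discard real long intervals. Reanalyse blind, averaging several segments chosen by a fixed rule, and inspect the rejected beats.
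3. The injury may still be mild, and your numbers only reliably detect differences of about 1.4 standard deviations.

Reanalyse today and start daily habituation for four or five days. Record by Wednesday, leaving Thursday spare, with one operator, interleaved groups and a fixed time window. Keep the mice warm, allow 15 minutes to settle, and record for 15 minutes at 2 kHz or more. Choose SDNN or RMSSD as your primary outcome beforehand, since LF/HF is unreliable here.

If your approval covers it, finish with atropine (1 mg/kg intraperitoneally). A clear RMSSD fall in controls makes a null result more credible, provided they start at several milliseconds, since blockade can lower even a low baseline. Either way, report both sessions and collect heart weight, tibia length and histology to establish the injury.

If your controls are B6 and stay low, B6 × 129 F1 hybrids may give a future cohort more baseline variability. The strain difference varies between labs, so compare a few of each first.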